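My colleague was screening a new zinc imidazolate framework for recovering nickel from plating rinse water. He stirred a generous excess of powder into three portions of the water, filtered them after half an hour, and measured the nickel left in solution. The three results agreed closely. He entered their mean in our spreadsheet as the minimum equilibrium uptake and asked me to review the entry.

Treating an early reading as a minimum assumes that captured metal stays captured. A framework that transforms in water may give some back, however generous the dose or tight the replicates. With copper, ZIF-8 can finish about 20–25% below its half-hour uptake. Laboratories disagree on that effect, and nickel on this powder needs its own check. I asked him to relabel the entry as 30-minute uptake, follow dissolved nickel from five minutes to 24 hours, and look for a rebound. The equilibrium entry should come from several late readings that agree.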